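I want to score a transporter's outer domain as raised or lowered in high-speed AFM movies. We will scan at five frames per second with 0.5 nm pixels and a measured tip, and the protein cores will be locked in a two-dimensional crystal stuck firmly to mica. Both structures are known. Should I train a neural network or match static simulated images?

Matching would impose a single pose on data gathered over time, and a false constraint pushes its error into whatever remains adjustable. In livestock genetics, for example, declaring a noisy DNA-based prediction noise-free should shrink its estimated genetic correlation with the trait.

In AFM, that trouble requires the molecule to shift or rock between scan lines. A tethered particle does, and the fit can then pick the wrong conformation to accommodate its ragged edge. Your cores, however, are held by their neighbours in an anchored crystal. One pose per frame is a fair description, and a network would cost you GPU-days to handle motion you don't have.

Use template matching. Render both structures with your measured tip at 0.5 nm per pixel, orient them as the lattice dictates, and give each molecule the better-scoring state.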